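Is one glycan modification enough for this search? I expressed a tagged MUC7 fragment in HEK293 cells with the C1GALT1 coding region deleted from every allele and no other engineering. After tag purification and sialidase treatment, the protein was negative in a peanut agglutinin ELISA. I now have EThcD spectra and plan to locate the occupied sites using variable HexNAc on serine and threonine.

Core 1 in a spectrum requires a working synthase in the cells. When only its chaperone COSMC is knocked out, traces can survive and show by MS despite negative peanut agglutinin results, which warrants searching Hex1HexNAc1 with Tn. Findings there are mixed and need checking sample by sample.

You deleted the synthase itself, C1GALT1, which is the right choice for eliminating core 1. Go ahead with HexNAc (+203.0794 Da), allowing enough copies to fill every site. A routine look for unexplained mass shifts will serve to verify the product.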